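A biologist seeking a scarce mark of mitochondrial damage would naturally assume that isolating mitochondria will sharpen the signal. In parkin-deficient flies, it erases most of it. The marked organelles are enlarged and disrupted, and probably part company with the others during centrifugation. Dissolving whole flies in detergent reveals the accumulation. More generally, the damage under investigation may itself exclude an object from collection.

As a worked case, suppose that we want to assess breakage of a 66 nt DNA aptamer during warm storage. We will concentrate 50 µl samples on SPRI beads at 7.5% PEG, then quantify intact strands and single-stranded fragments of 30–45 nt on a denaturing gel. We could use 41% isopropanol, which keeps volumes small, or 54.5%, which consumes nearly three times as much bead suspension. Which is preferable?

Here too, damaged and intact objects must pass through the same collection step, and any preference for the intact will understate the damage. Broken strands take the place of disrupted mitochondria, although their loss has a different basis, namely weaker binding at shorter lengths. At 41% isopropanol, almost all the intact aptamer is recovered, against about 11% of a 37-mer and 4% of a 30-mer. A deteriorating preparation could pass as stable.

The fly biologist can abandon enrichment, but here the collection step can be made more inclusive. Choose 54.5%, because a 30-mer does not reach even half recovery until about 53%. Each sample takes 234 µl of suspension (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol. Recovery at 30 nt is still only about 60%, and fragments near 20 nt remain largely uncollected. Pass standards spanning 30–66 nt through the procedure individually, compare input and eluate by fluorometry, and divide each band's amount by the recovery for its length.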